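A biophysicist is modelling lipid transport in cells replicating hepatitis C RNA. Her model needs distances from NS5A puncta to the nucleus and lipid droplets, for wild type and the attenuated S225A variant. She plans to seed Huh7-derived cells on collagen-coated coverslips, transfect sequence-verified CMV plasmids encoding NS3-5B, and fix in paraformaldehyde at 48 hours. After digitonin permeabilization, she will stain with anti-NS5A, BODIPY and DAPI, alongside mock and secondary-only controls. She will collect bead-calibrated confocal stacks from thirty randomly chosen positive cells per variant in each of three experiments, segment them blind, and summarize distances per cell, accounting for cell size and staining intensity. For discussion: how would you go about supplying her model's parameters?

Distances like these could be distorted during preparation, so I'll consider that first. Paraformaldehyde followed by digitonin should preserve lipid droplets while exposing NS5A on the cytosolic face of membranes. Mock and secondary-only samples cover background, and beads address calibration. Confocal imaging won't resolve molecular contacts, but it should serve for transport over micrometres. Summarizing per cell, with size and intensity accounted for, is sensible.

Now I follow an NS5A molecule through those 48 hours. It is translated from a message supplied continuously by the nucleus, cleaved from NS3-5B and anchored in the endoplasmic reticulum. With its partners it can remodel membranes and form convincing puncta. But the construct, as described, lacks the viral untranslated ends needed for copying, so that molecule never joins a complex replicating a viral genome. Her model concerns cells in which that is happening.

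Could the positions be the same anyway? They might, and plasmid expression is useful for asking what S225A does independently of replication. In a replicating cell, however, protein supply depends on RNA amplification, and puncta form and turn over alongside RNA synthesis and its lipid demands. An attenuated variant experiences that feedback differently from wild type, whereas CMV drives both regardless of fitness. Absolute distances and the gap between variants could both shift, though reports differ on whether an NS5A mutant that mislocalizes during replication also does so from a plasmid. Adjusting for staining intensity cannot recover a process that was absent.

I would make one change and obtain the parameters from cells electroporated with wild-type or S225A subgenomic replicon RNA, using a polymerase-dead counterpart to establish that the 48-hour signal reflects replication. The replicons should be transient, since selecting stable lines could favour compensating mutations. S225A may yield fewer positive cells, but her staining and analysis can stay as planned. I'm confident the plasmids would not reproduce RNA replication, and much less sure how far the distances would differ, but that risk is too direct to build into her model untested.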